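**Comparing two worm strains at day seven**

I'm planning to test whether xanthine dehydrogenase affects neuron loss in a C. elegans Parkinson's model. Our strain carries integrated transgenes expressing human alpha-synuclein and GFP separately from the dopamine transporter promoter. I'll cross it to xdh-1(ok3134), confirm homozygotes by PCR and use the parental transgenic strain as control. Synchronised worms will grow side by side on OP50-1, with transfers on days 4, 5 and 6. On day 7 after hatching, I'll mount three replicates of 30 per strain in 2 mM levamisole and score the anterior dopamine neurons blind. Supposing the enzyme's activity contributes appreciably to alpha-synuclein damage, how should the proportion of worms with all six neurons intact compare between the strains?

Transgene expression is assumed to cancel between the strains, but only one will have passed through a cross. If that silenced alpha-synuclein, the mutant would appear protected regardless of the enzyme's role. Expression would have to fall substantially, and there is little reason to expect this. Integrated arrays generally retain neuronal expression through routine crosses, and xdh-1 encodes a purine catabolic enzyme with no established role in transgene silencing. Bright GFP would argue against general silencing, although it does not measure alpha-synuclein directly.

The cross could also change transgene dosage or introduce background variants. Selecting a line whose progeny are all fluorescent settles dosage, while a stray variant would need a sizeable effect on these particular neurons, which is possible but unlikely. Food, handling and levamisole exposure are shared, so they should cancel.

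If the enzyme contributes appreciably to the damage, plausibly by generating reactive oxygen species, the xdh-1(ok3134) strain should have a higher proportion of worms with all six anterior neurons (four CEP and two ADE) intact on day 7. Protection will probably be partial, since alpha-synuclein also harms neurons by other routes. The parental strain is a suitable control.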